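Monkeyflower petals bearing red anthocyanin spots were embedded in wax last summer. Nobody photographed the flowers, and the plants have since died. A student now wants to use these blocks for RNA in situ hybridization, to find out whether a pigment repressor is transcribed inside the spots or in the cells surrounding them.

**Must she replace the material?**
Not necessarily. Anthocyanin can survive embedding. The evidence is qualitative and comes from snapdragon, so she should check an unstained wax section for crisp epidermal spots.

**If spots remain, what must precede dewaxing?**
She must take and check brightfield photographs of every section. Going straight to hybridization risks washing away her only record of the spots.

**How does she then locate expression relative to colour?**
She rephotographs those fields after staining, aligns each pair by veins and cell shapes, and traces spots and signal independently.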